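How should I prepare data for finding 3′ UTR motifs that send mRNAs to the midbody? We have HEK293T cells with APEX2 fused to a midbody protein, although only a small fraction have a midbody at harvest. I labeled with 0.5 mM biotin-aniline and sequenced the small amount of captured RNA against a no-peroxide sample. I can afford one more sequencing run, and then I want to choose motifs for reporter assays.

What stands out is 0.5 mM probe for a structure that few of your cells contain. That concentration comes from protein labeling and limits RNA capture. Sparse capture makes a noisy gene list, and any motif search inherits the noise.

Spend your remaining run on cells given 5 mM biotin-aniline for 30 minutes at 37°C, followed by 1 mM peroxide for 10 seconds, immediate quenching and extraction. Expect more RNA with similar spatial selectivity and little harm from the probe itself. Avoid substituting 5 mM biotin-phenol, which would add unrelated UTRs to your list. The gain may vary by construct, so first check both aniline doses by RT-qPCR. Target recovery should improve while its ratio to XIST recovery holds.

Also label a cytosolic APEX2 line identically, since enrichment over no peroxide does not establish localization. Set your threshold against that reference by ROC analysis of known positives and negatives, and check new candidates by single-molecule FISH. Then search the passing UTRs, using expressed but unenriched transcripts as background.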